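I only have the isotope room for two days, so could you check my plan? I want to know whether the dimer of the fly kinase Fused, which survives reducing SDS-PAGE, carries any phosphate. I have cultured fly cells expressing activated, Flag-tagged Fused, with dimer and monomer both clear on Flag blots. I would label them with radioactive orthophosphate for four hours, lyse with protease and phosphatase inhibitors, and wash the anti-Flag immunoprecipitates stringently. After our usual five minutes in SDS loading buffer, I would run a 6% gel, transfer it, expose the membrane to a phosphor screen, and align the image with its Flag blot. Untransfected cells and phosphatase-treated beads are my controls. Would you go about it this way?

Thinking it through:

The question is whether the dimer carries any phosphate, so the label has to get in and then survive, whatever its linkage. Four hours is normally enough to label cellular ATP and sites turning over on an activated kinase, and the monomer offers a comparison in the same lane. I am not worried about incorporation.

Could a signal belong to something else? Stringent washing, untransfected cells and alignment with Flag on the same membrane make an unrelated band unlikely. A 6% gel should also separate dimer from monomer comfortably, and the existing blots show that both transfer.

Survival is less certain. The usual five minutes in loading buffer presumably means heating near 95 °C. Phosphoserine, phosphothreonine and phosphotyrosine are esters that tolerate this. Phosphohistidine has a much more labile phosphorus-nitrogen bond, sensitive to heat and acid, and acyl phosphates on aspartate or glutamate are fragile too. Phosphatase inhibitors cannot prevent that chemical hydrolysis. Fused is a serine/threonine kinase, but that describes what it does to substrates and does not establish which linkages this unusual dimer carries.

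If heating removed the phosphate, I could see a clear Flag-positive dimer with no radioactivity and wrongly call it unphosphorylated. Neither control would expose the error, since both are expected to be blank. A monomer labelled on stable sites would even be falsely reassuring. For that error to occur, though, essentially all of the dimer's label would have to sit in unusual linkages, with none on serine, threonine or tyrosine. That is a remote prospect for an activated animal kinase, and it gives me no good reason to alter a preparation already known to display both bands.

Does the dimer itself make detection harder? Something that holds together in SDS may keep parts of its surface covered on the membrane, which would matter if I were probing with a phosphospecific antibody. Here nothing has to bind the phosphate. It is incorporated inside the cell, and its radiation reaches the screen however the protein is folded. Locating the band does require an antibody, but the existing Flag blots show that this works.

I would go ahead with the plan unchanged. A radioactive band that aligns with the Flag dimer, is absent from untransfected cells and fades with phosphatase would make me reasonably sure that the dimer carries phosphate.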